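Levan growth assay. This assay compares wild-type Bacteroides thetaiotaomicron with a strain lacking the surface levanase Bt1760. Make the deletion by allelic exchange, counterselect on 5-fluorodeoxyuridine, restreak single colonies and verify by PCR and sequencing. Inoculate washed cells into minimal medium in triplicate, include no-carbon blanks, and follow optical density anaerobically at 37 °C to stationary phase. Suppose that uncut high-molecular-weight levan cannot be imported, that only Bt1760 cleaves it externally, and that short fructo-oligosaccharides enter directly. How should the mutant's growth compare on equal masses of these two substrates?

I start with how each substrate reaches metabolism. Long levan must be cut outside the cell, and the mutant has lost the only enzyme that does this. Short fructo-oligosaccharides bypass that step, and the cell keeps its other fructosidases to release fructose from them. Fructose is also the signal that induces the fructan utilization genes, so I don't expect Bt1760 to be needed to switch on oligosaccharide use.

Could the mutant grow on levan anyway? The preparation might contain free sugar or short chains, or acquire them through hydrolysis during autoclaving, and no-carbon blanks wouldn't reveal that. However, a few percent of usable material would give only roughly a few percent of the full yield. Erasing the contrast would take extensive breakdown, which is unlikely with clean, high-molecular-weight levan in neutral medium. Wild-type cells could also supply fragments, but the strains are grown separately, and restreaking and verification make a mixed mutant stock unlikely.

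Could it instead fail on both substrates? Bt1760 sits in a locus with transport and fructosidase genes, so a deletion that disrupted its neighbours could impair oligosaccharide use. A sequence-verified, unmarked deletion, kept in frame, is unlikely to do that, and growth on the oligosaccharides would itself show that the downstream pathway works. Equal masses are also a fair comparison, since the two substrates contain the same amount of hexose to within a few percent.

I therefore expect the mutant to grow well on short fructo-oligosaccharides, with a rate and final density close to wild type, and to show little or no growth on levan. Its levan curve should stay near the no-carbon blank, perhaps with a small early rise from contaminating short sugars, while wild type grows on both.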